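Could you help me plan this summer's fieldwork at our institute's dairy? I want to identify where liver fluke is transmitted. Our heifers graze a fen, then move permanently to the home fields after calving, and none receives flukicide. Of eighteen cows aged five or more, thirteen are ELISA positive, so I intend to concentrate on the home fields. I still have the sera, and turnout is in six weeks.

Such results can originate on the fen, since a few surviving flukes apparently keep many untreated cows seropositive for years. The home fields may be safe.

Before turnout, plot numerical antibody levels against age, adding second-season heifers and first-lactation cows, and test cow faeces. Modest, declining levels with few eggs suggest persistence. Consistently high levels, strong coproantigen and several shedders suggest reinfection.

Support for these patterns is limited, so also follow seronegative cows grazing only the home fields. Retest serum at housing and faeces in winter. Blame those fields if these cows seroconvert.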